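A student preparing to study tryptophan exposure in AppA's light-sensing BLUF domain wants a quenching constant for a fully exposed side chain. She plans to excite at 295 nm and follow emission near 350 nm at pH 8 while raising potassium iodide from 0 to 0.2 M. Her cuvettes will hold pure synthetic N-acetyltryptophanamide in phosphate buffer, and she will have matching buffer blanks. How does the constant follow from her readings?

Each reading is the sum of the light from everything in the cuvette. Subtracting a blank isolates the intended emitter only if nothing else fluorescent arrives with the sample. That condition fails for preparations of the AppA BLUF domain, which emit substantially near 345 nm under 295 nm excitation even with every tryptophan replaced. Her sample, however, is one pure synthetic compound. It brings neither other residues nor co-purified proteins, so the ordinary derivation holds.

Let an excited molecule emit with rate constant kf and lose its energy in other ways with rate constant kn. The fraction that emits is kf/(kf + kn), and the lifetime is τ0 = 1/(kf + kn).

Collisions with iodide at concentration [Q] add another route, with rate kq[Q]. The emitting fraction becomes kf/(kf + kn + kq[Q]).

Intensity is proportional to that fraction. Dividing the unquenched intensity F0 by the quenched intensity F therefore gives the Stern–Volmer equation:

F0/F = 1 + kqτ0[Q] = 1 + KSV[Q].

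She can obtain KSV in five steps.

1. Prepare samples with the same fluorophore concentration, keeping absorbance at 295 nm below about 0.1 so that the exciting light is only slightly attenuated.
2. Add iodide across the chosen range, with potassium chloride to bring the total added salt to 0.2 M in every sample. A trace of thiosulfate in the iodide stock prevents light-absorbing triiodide from accumulating.
3. Read all samples at one temperature with unchanged settings, because collision rates and lifetimes depend on temperature.
4. Subtract the matching blank from each reading, and divide the iodide-free value by each result.
5. Plot F0/F against [Q] and fit the linear region, whose intercept should be 1.

She should report the slope, in inverse molar units, as her reference quenching constant.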